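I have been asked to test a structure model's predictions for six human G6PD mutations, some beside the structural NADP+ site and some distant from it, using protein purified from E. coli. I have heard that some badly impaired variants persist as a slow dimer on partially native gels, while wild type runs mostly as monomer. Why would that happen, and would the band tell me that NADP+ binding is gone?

Weakened NADP+ binding probably distorts the dimer, but a mutation could also upset the fold directly. The band appears with substitutions both near that site and far away, and I can't infer lost binding from it.

Since not every lab sees this pattern, I'll first compare wild type with a known Class I variant three times, quantifying bands individually and assaying both proteins. If the weak enzyme consistently shows extra slow dimer and reduced monomer, I'll regard similar mutants as suspect. I'll grade the predictions of damage by measuring activity in all six, including those with ordinary lanes.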